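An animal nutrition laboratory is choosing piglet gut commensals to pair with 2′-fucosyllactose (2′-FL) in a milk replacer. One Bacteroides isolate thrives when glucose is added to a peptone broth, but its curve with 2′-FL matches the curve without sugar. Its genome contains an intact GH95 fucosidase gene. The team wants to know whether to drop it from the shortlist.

**1. Do these data establish that the isolate cannot use 2′-FL?**

No, its status is undetermined. Glucose bypasses the machinery needed for oligosaccharides, and a broth can mask their use. Clostridia, for example, can appear negative in Reinforced Clostridial Medium yet consume 2′-FL in yeast-Casitone. That limited evidence warrants retesting Bacteroides without predicting the outcome.

**2. Which experiment would decide?**

Culture it for 48 hours with 1% 2′-FL in the peptone broth and in yeast-Casitone. Include no-sugar, glucose, uninoculated and known-user controls in each. Measure remaining 2′-FL, lactose and fucose by chromatography, along with growth and acids. Substrate loss plus growth or fermentation above the no-sugar control in either medium identifies a user. Intact substrate in both, with consumption by the known user, means "use not detected". Neither result establishes what happens inside a piglet.

**3. If it stays negative, does GH95 justify more media?**

It does so mainly when enzyme and sugar can meet. Check for both a secretion signal peptide and a complete fucosyllactose transporter, and try another medium if either is present.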